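Reading hastily, I'd blame a bad reagent when a dissolved radical fails to boost magnetic resonance signals from fungal walls. Yet grinding the fungus in that solution can bring strong enhancement, probably by getting the radical among the crowded polymers.

My other reading concerns chromosome mapping in fixed tissue. Thick slices are digested well by a small DNA-cutting enzyme but poorly by a larger one, possibly through slower diffusion. Both failures point to access, and one molecule's passage can't vouch for another's.

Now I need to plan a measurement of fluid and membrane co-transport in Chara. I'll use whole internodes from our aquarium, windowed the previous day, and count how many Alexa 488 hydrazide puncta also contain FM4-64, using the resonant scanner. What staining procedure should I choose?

I too have two molecules crossing a meshwork, where the straggler can seem absent. The wall is my thick slice, and it probably lets the dyes through at different rates. A quick warm pulse would give single-labelled endosomes that I might mistake for sorting. Size alone won't predict the laggard, since charge matters too.

I can't grind or section living cells, but I can stop endocytosis while I wait. I'll chill them for ten minutes, then give 2 mM Alexa with 10 µM FM4-64 for 45 minutes on ice, with both present throughout. After an ice-cold wash, I'll check that no puncta have formed, chase for about 40 minutes at room temperature, and count.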